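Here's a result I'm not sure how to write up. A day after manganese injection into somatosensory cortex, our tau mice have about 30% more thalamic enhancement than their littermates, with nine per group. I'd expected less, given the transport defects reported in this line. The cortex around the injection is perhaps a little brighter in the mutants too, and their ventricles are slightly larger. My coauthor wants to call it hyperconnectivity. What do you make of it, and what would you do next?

I wouldn't call it hyperconnectivity yet. My best bet is that the mutants have more manganese available or taken up at the source, given their brighter cortex. Enhancement at 24 hours reflects uptake, transport and clearance together, so it can rise even when transport is slow.

I'd work through these possibilities in order.

1. Cortical loading may differ, through delivery, spread or hyperexcitability, since manganese enters through calcium channels. Measure the volume and integrated enhancement of each injection site, and include that as a covariate. If the genotype effect shrinks substantially, loading is a good explanation, though a brighter site at 24 hours can also mean slower emptying. Use T1 maps if you have them, because signal becomes nonlinear near the core.

2. Atrophy may be biasing the comparison. In thinner cortex, the same injection depth lands closer to the layer 6 neurons that project to thalamus, and larger ventricles can distort registration. Check tip depth, draw thalamic regions blind in native space, and compare total as well as mean enhancement, since a smaller thalamus concentrates the same amount. Confirm that baseline and reference signals match between groups, and look for periventricular enhancement suggesting leakage into CSF.

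3. Clearance may be slower, or the peak later. A nanoliter injection site normally empties within about a day, so direct thalamic targets can be brighter at 6 hours than at 24. Controls could already be fading while mutants are still high, which would fit a transport defect. Only a time course can tell you whether that happens in your line.

The first two can largely be checked in your existing data. The most useful new experiment is T1 mapping at baseline, just after injection, and at about 3, 6, 24 and 48 hours. A slower rise relative to cortical load would support impaired transport, while a slower fall would suggest retention or prolonged supply from cortex. Co-inject an anterograde tracer, because your coauthor's claim needs independent evidence such as denser terminals or stronger evoked thalamic responses.

If you need to write now, I'd say, "Tau mice showed approximately 30% greater thalamic enhancement 24 hours after cortical injection, which may reflect differences in manganese uptake, transport or retention." Give the confidence interval, and report the cortical and ventricular measurements alongside it.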